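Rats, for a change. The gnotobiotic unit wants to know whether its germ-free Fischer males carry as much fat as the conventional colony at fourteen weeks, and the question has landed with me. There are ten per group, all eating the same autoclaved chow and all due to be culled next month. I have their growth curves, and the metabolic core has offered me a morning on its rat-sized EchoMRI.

Germ-free rats have greatly enlarged caeca, which makes me distrust that fat readout. In mice, the scanner appears to count an unpredictable share of the contents as fat, so leaner germ-free animals can pass as normal. I can't assume the error is the same size in rats, but I shouldn't stake the answer on its absence. Adjusting body weight would leave the misreading in place, and rescanning with the caecum out can inflate the controls' values.

I'll therefore base the answer on weighed fat pads. After a live scan for lean mass, I'll cull and weigh each rat, then remove and weigh its full caecum. Someone else, kept ignorant of group and caecal size, will cut out and weigh the interscapular brown, inguinal white and visceral white pads along set boundaries.

For each pad I'll fit grams = intercept + group effect + slope × (body mass − full caecal mass), and call the result an index of fatness. Plotting scanner fat against summed pads will show whether our germ-free rats read high or more erratically.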